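A hasty observer, reopening a young minipig's skull and finding labelled sites missing, would decide that the label had failed. In fact, skull growth and brain tilt can carry them beneath the rim. Successive looks cover different tissue, and a shift in coverage is mistaken for biological change.

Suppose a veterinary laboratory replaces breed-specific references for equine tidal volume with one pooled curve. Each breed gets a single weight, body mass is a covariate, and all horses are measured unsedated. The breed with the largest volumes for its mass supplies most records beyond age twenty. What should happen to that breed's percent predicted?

This curve also covers different subjects as it advances, and such curves veer toward the newly dominant ones. Age moves the window, and the smaller-volume breeds slip from view. We should suspect flattened decline, so that old horses gain less than young ones, or even lose points and appear diseased.

Constant weights do not keep a refitted curve within the separate references. In humans, probably for this reason, pooled GLI 2023 forced vital capacity exceeds even the 2012 European prediction after about 78 in women and 91 in men of average height. Whether horses show a crossover needs checking. Calculate each breed's weight × count within each age band, divide by the band total, and look for trending shares. Then plot both references against age. Wherever the pooled prediction is higher, percent predicted will fall.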